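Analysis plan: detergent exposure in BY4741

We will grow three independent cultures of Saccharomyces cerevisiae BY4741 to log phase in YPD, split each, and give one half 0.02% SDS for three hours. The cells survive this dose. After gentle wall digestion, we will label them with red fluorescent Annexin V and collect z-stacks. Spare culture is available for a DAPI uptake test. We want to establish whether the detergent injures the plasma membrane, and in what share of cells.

The primary outcome will be 100 × (cells with at least one Annexin V patch outside bud scars) / (all cells scored), compared within each culture pair. Untreated yeast expose phosphatidylserine at scars, so counting every patch could add tens of percentage points. Control subtraction would miss wounds on already stained mothers and ignore changes in their abundance.

Calcofluor white staining will therefore follow Annexin V. Patches on chitin rings will be excluded as scars. Patches on chitin spots will be retained, because wounds also collect chitin. Lysed and uniformly stained cells will be tallied separately. Since evidence for scar staining is limited, we will verify that control patches mostly occupy rings and that added patches occupy spots.

Wounds appear to reseal too quickly for DAPI alone to reveal most of them. To block this calcium-dependent repair, undigested cells will receive DAPI for 15 minutes with SDS plus 20 mM EGTA, alongside each agent alone and neither. High uptake confined to the combination will support transient wounding. Neither outcome will be reported as the fraction ever wounded.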